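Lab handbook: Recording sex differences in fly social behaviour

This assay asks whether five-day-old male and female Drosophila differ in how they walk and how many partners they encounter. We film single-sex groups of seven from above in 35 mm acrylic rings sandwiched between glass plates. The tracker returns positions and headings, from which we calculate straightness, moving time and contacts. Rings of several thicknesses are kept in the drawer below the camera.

1. Use rings giving 3 mm of internal height for both sexes. Thinner rings reduce overlaps, but 2 mm reduces social contact and distorts locomotion, the latter more in females. Seeing flies walk does not show that a ring is harmless, even at 2.5 mm.

2. Load one sex, genotype and treatment per ring, and analyse one mean per video. These means largely tolerate identity swaps, so there is little reason to sacrifice headroom. Verify this on a few manually corrected videos.

3. Keep group size fixed and use even visible light. Extra encounters increase turning, and dim red light fragments walking.

4. Score edge and centre separately, splitting them where the wall's occupancy peak ends. Overall means can mask central changes.

5. Pilot unusually large flies or new rings at two heights with independent groups, because 3 mm is not a proven optimum. For each metric, calculate d = (lower-lid mean − higher-lid mean) / the larger standard deviation. Regress female d on male d, separately for locomotor and social metrics. Slopes far from one suggest unequal sensitivity. Inspect d too, since both sexes may shift: 0.2 is small and 0.8 is large.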